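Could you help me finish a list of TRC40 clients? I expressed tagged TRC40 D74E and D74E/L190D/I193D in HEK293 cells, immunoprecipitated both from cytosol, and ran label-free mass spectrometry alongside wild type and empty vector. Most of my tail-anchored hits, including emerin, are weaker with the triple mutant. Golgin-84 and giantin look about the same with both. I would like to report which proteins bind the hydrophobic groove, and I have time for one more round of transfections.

Spend that round adding D74E/L190K/I193K, and keep both golgins on your list meanwhile. The aspartates exclude ordinary clients, but they also create a negative patch that may accommodate certain transmembrane segments. Subtracting everything that mutant binds can therefore remove real clients.

First, read each hit's transmembrane segment and flag central histidines, which predict retention. Both your golgins have one. Backup targeting routes are no guide, since Sec61β has them and still needs the groove for trapping.

Next, run all five conditions together, using ultracentrifuged cytosol without detergent or crosslinker. Divide client by bait, compare with D74E, and confirm by blotting.

Report loss with aspartates as ordinary groove binding. Retention with aspartates but loss with lysines suggests groove binding that is sensitive to charge. Retention or gain with both suggests another mode, possibly chaperoning. Judge each golgin separately, because related proteins can differ here.

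The electrostatic explanation rests on only a few golgins, so mutate the histidine before you claim that it causes the retention.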